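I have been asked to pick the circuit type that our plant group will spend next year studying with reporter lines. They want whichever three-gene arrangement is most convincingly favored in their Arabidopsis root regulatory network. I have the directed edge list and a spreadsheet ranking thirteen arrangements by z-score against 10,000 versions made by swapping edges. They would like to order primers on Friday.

A year of bench work would rest on this ranking, so I need to know whether it survives a rerun. Swapping makes each network from the one before and can linger among near copies. That tends to shrink the apparent spread and inflate z-scores, so another seed might name another winner.

First I will settle what "favored" means. The group cares about extra copies, so count is my primary statistic. The spreadsheet may use concentration, meaning count divided by all connected triples. Because swapping moves that denominator, an arrangement can gain share while losing copies. I will calculate both.

Most of my time goes to replication. I will launch at least four differently seeded chains, keep the counts from every network, and set their histograms, means, standard deviations and verdicts side by side. For each, I will estimate effective sample size as N/(1 + 2Σρ), with N networks and ρ the autocorrelation at each lag. A good value alone cannot clear a stuck chain.

If they conflict, I will lengthen the swapping before and between samples. Pairing edge stubs at random and rejecting every invalid network would give independent draws, though probably too slowly. Anything still conflicting stays unresolved, even on Friday.

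Next I will replace the z-scores, which mislead for lopsided distributions, with p = (b + 1)/(N + 1), where b networks reach or exceed our value. I cannot resolve anything below roughly the reciprocal of the effective sample size. My Bonferroni cutoff is 0.05/13. I will also correlate the arrangements' counts across random networks, since two leaders may reflect one feature.

My recommendation will list the statistic, sampler settings, fold enrichment, empirical p-value and between-run range. I do not know how commonly rankings fail this way, and matching chains cannot prove uniform sampling. Until the reruns finish, we have only candidates, and the primers should wait.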